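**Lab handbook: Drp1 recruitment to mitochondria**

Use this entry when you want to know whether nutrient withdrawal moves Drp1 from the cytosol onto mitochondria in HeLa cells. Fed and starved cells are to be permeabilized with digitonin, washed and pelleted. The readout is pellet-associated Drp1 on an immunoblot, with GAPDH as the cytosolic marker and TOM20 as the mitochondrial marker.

1. **Compare no digitonin, your usual concentration and a higher one in both conditions.** This matters most, because losing one marker need not mean the cytosol is empty. In *Plasmodium falciparum* KAE609/saponin assays, 100 nM drug can remove aldolase yet leave part of another cytosolic enzyme, which 1 µM releases fully. That is grounds for testing HeLa cells, although those doses do not apply to digitonin.
2. **Match cell numbers, timing and washes, and test each detergent lot.** All affect extraction. If GAPDH remains, check these before adding detergent.
3. **Probe for cytochrome c as well as TOM20.** Excess digitonin damages the outer mitochondrial membrane, so stronger extraction needs an integrity control.
4. **Load dilutions of unextracted cells.** If GAPDH fades before Drp1, improve its detection before trusting its absence.
5. **Image Drp1 with a mitochondrial marker.** The pellet contains other structures too.
6. **Look for a plateau.** A signal still falling with concentration may include unreleased cytosol. Compare fed and starved cells at a concentration where Drp1 has leveled off and the mitochondrial controls still hold.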